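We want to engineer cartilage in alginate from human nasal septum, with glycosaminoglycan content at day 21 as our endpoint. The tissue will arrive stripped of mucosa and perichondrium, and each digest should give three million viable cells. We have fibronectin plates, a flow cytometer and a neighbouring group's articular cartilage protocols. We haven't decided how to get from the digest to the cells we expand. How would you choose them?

Most people would worry first about fibroblasts from surrounding tissue, but stripping the perichondrium and mucosa largely deals with that.

The harder matter is that choosing cells means sorting on one property in the hope of getting another. If the sorting property is widespread and only loosely tied to performance, you throw material away and keep much the same mixture.

With your supplies, the obvious move is the articular method of keeping whatever binds fibronectin within 20 minutes. You would expect a select tenth, yet about half of fresh septal cells can bind. Your cytometer could then falsely reassure you, because CD44 and CD90 can reach about 85% or more by first passage in attached, unattached and unsorted cells alike. Overall growth is similar too, and attached cells have shown no gain over unsorted ones on your endpoint. You might sacrifice over a million cells for nothing.

I would therefore expand the unsorted digest. At 5,000 cells/cm², three million cells need 600 cm², or eight T75 flasks.

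The evidence is thin and laboratories disagree, so test that choice on your first several donors. Put part of each digest on fibronectin, allow for 35–70% attachment, count the actual yield and save both fractions. Compare them with unsorted cells at matched passage. Reports conflict on collagen expression and on the unattached cells' potential, so include collagens I and II and differentiation to bone, fat and cartilage. Adopt selection only if it repeatedly gives you better matrix at day 21.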